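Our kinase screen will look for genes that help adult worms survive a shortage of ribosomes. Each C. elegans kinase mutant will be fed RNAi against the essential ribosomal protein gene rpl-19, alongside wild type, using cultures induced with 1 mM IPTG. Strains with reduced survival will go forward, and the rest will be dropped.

Screening only at full induction risks discarding real hits. On rrt-1 RNAi, gcn-2 mutants die roughly 10% sooner than wild type at 0.25 mM IPTG, but alongside it at 1 mM. Partial knockdown may leave room for differences, or run-to-run scatter may blur them at 1 mM.

1. Induce liquid cultures at both doses before seeding, since rpl-19 might behave similarly.
2. Compare genotypes against their identically induced empty-vector controls, to discount baseline lifespan differences.
3. Drop strains only after testing both doses, and adopt 0.25 mM wherever it reproducibly improves separation.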